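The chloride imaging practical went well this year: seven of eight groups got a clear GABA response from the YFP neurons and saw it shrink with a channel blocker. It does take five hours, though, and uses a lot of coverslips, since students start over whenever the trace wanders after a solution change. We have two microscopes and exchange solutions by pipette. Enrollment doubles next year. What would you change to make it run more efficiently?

I'd put simple gravity perfusion on both microscopes first. Pipette exchanges disturb focus, fluid level and temperature, which probably explains most of the wandering and restarts. Use syringe reservoirs for saline, GABA, blocker and GABA plus blocker, feeding a small chamber through a manifold at 1 to 2 mL per minute, with steady suction. Keep everything at room temperature. If that isn't affordable, fix a suction outlet at a set height and pipette gently against the chamber wall.

Then I'd make a few changes to the class itself.

- Give everyone one timed protocol, such as a minute of baseline, 20 seconds of GABA, five minutes of washing, two minutes of blocker, then GABA with blocker. Check beforehand that two GABA applications without blocker give similar responses, and share that control.

- Set a restart rule. Students continue through slow drift and restart only if cells detach or focus is lost for good, with a demonstrator's agreement. Budget one coverslip per group plus 50% spare.

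- Teach drift correction. Have them subtract background, fit the baseline before each application and measure the response relative to that line. A saline-only switch shows them what an exchange artifact looks like.

- Keep the microscopes for recording. Prepare solutions and acquisition presets ahead, let students practice on blank coverslips, and move analysis to laptops.

- Stagger arrivals. Sixteen groups in 30-minute slots on two microscopes need four hours, so I'd run two sessions of eight groups, each with a spare slot per microscope. Each group then needs only about two hours, including preparation and analysis.

Have someone inexperienced try the protocol before term to check the timing, including flushing out blocker between groups, since carryover will shrink the next group's first response. Keep a few of this year's good recordings too, so a group whose cells fail can go straight on to analysis.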